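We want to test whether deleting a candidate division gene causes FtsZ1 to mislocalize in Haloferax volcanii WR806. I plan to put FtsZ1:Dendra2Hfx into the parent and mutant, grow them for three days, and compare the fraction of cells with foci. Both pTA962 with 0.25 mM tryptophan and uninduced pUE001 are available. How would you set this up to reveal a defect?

First get a parent control without foci, since either setup gives them in most stationary cells and could mask a defect. The several small pUE001 spots are roughly ten times fainter and disappear within 12 hours of regrowth, while the single bright pTA962 foci often stay.

Choose pUE001 for both strains, with 0.45 mM uracil and 0.16 mM thymidine, and withhold tryptophan even from precultures. Regrow for 12 to 18 hours, expecting faint rings in the parent. Then compare spot intensity, size, number and frequency at identical settings, scoring rings separately.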